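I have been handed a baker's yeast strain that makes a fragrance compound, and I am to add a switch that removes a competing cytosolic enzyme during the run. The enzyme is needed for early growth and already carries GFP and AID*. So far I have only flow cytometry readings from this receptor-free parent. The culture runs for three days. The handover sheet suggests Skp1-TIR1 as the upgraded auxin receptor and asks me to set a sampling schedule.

In Saccharomyces cerevisiae, depletion curves reflect a trade-off: the receptor that acts faster also tends to remove more protein before auxin arrives. I would have guessed that the fusion was the aggressive one, given easier ligase assembly and its success in fission yeast. Here it tends to be the gentler one. Plain TIR1 is quicker but can cost about a third of the baseline, while the fusion spares it and needs around three hours for a cytosolic target.

I need the enzyme early, and three hours is little in three days. So I will take the fusion, under a medium-strength promoter, for its low leak. I must not call it a failure after half an hour.

That ranking has only thin support from reporters, so I will build both versions. With background-subtracted fluorescence F and no auxin, I will calculate leak = 1 − F(receptor)/F(parent). Then I will add 1 mM of the auxin NAA in early log phase, treating the parent too, and follow F(t)/F(0) for four hours. I will also compare uninduced production with an untagged strain, since the tag itself may matter.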